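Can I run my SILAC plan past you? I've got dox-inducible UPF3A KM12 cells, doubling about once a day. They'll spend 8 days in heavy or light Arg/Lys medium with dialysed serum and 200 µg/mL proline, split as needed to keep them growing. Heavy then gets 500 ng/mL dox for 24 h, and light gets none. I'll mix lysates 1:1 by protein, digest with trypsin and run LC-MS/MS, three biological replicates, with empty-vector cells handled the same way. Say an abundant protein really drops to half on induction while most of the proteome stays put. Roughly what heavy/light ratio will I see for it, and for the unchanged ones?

The main question is how much light protein remains in the heavy culture, since it would count as control signal. Eight doublings leave about 1/256, or 0.4%, and degradation lowers that further. Allowing roughly 1% to cover residual light amino acids, a halved protein gives 0.495/1.005, or 0.49, and an unchanged one gives 0.99/1.01, or 0.98. Even pulling 0.50 down to 0.43 would require about 10% unlabelled protein, which is unlikely with continued growth, fresh medium at each split and dialysed serum.

Conversion of heavy arginine to proline could also drain signal from the heavy peaks of proline-containing peptides. However, 200 µg/mL proline is about 1.7 mM, normally ample to suppress this. Slow turnover could limit how far a protein falls in 24 hours, but here the halving is already specified as a real change in abundance. Labelling is essentially complete before induction, so old and new molecules are both heavy.

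The expected heavy/light ratio is therefore about 0.5 (log2 of −1) for the affected protein and about 1.0 for unchanged proteins. Median normalisation will remove small mixing errors, and the empty-vector cells will show whether doxycycline alone contributes.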